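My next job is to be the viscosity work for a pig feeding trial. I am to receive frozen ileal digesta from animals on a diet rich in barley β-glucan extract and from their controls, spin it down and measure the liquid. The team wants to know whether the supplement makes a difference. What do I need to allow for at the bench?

I need a water bath and time for two readings per tube. Straight after thawing, extract and control supernatants are nearly indistinguishable, which could tempt me to dismiss the supplement. With both heated, the extract group comes out severalfold to almost a hundredfold higher. So I'll measure each supernatant, hold it at 80°C for 10 minutes, cool it and measure again. Controls go in too, since they roughly double. Which value better represents the gut is still open, so I'll compare the heated groups and hand over the unheated results alongside.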